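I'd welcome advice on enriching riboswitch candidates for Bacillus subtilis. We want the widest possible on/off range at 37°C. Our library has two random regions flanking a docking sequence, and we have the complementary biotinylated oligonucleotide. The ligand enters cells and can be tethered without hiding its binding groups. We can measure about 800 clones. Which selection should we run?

Your materials suggest Capture-SELEX, in which recovery hangs on a single recognition site. Any member of a mixture whose site is unavailable then goes missing, reproducibly. Geneticists meet this when counting gene copies by PCR: a variant under one primer silences a copy, and every repeat gives the same tidy undercount.

Your site can be blocked by folding. An aptamer that uses its docking sequence in its own structure is washed off, so capture may understate the range your library can deliver. In yeast, such aptamers can include the best regulator. That evidence is thin, and for Bacillus it is only a suspicion.

To cover it, split the library. Give half about seven capture rounds, and half about ten on ligand-coupled resin, eluting with roughly 500 µM free ligand. Screen 200 capture clones and 600 from late column rounds, even if most do nothing. Retransform outliers and test their hybridisation to the oligonucleotide. A strong switch that pairs poorly would confirm the blind spot in your system.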